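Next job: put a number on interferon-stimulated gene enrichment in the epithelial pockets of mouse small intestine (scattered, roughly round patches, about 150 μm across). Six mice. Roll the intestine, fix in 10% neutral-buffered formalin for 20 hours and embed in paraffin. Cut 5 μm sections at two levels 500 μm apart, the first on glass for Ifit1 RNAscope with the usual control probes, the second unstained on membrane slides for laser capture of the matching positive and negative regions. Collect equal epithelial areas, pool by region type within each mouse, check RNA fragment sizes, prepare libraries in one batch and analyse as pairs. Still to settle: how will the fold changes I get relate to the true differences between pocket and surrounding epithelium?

My sequencing will report whatever epithelium lies under the outlines I transfer, so I need to know whether a pocket on the stained section is still present on the capture section. Adjacent 5 µm sections would usually share a 150 µm pocket. These are 500 µm apart, more than three pocket diameters, so a roughly round pocket seen at the first level will have ended well before the second. Matching the landmarks of the roll cannot recover it.

My “positive” captures will therefore be mostly ordinary epithelium, hitting other pockets by chance, about as often as my “negative” captures do. Broad regional clustering might leave a small difference, but that would not measure pocket enrichment. The RNAscope controls and RNA quality could look excellent, and pairing would not help.

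I expect fold changes near one, or log2 values near zero, even if the true enrichment is large. That is just what I would see if there were no enrichment, and no correction factor could rescue it. I should cut the capture section immediately next to the stained one, ideally staining both flanking sections and collecting only pockets present in both. Ifit1 enrichment in a pilot capture would confirm the targeting before I make libraries.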